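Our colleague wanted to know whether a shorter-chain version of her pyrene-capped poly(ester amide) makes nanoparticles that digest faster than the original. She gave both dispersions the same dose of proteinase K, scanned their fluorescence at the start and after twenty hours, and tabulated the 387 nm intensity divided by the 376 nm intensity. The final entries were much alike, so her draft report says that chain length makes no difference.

Comparing endpoints is the natural first move, but it cannot support this conclusion. In such particles the ratio begins at a water-like 0.61 or so, climbs to about 0.67–0.69 during degradation, and can then drop partway back. Fast and slow samples may therefore end up alike. She should rerun both with enzyme-free controls at one temperature, scanning every few minutes at first and regularly thereafter. After subtracting each intact baseline, she should rank them by time to the maximum, remembering that breakdown continues beyond it.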